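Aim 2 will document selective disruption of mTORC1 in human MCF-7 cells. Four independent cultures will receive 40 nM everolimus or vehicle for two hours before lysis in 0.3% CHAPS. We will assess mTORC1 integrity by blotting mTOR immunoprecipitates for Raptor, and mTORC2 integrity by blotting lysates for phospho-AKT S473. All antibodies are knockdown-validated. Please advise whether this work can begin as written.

Reviewers often ask whether the detergent will strip mTOR of its partners, but 0.3% CHAPS is a standard choice for retaining them. The weakness I see is that one complex is judged by its composition and the other by its output, and both results are called integrity. Output folds in phosphatases and feedback, so it can stay constant while the amount of extractable complex changes.

As written, the aim never looks at Rictor. It would declare the disruption selective even if both partners were being lost from the beads.

That is a real possibility. In refed mouse fibroblasts extracted with digitonin, this dose and duration reduce both Raptor and Rictor in mTOR precipitates and leave phospho-AKT intact. The cause is unknown, and with different cells and detergent I can only suspect the same outcome.

Please amend the aim before starting. Probe every precipitate for Rictor, Raptor and mTOR, and compare each partner-to-mTOR ratio with its matched vehicle value. Keep phospho-AKT and add phospho-S6, describing both as signaling measurements. Confirm any Rictor decrease by reciprocal IP, and reserve the words "selective disruption" for a result in which Raptor falls and Rictor holds across all four cultures.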